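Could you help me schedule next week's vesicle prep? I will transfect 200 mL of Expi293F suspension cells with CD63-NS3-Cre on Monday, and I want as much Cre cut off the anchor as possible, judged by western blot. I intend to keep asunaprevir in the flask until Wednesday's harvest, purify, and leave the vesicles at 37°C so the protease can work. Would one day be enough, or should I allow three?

Drop both the incubation and the asunaprevir. With the drug in your flask, nearly all the vesicle Cre will stay tethered. Without it, you will get cleaved Cre plus some leftover fusion. Neither one day nor three at 37°C appreciably increases cleavage in either preparation.

Harvest on Wednesday at 48 hours and purify at 4°C. Treat only a small side culture with 3 µM asunaprevir, to distinguish the roughly 100 kDa fusion from cleaved Cre near 38 kDa. Use the main batch straight away or freeze it at −80°C.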